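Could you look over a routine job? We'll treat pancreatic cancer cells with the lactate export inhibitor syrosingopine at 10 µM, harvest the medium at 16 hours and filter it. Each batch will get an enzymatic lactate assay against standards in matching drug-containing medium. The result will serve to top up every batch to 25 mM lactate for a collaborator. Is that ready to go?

Your plan resembles experiments that judge a production line by throttling its exit. Those can mislead, because retained product drives its own escape. With partial transporter inhibition, lactate build-up can restore output, while a small fall in intracellular pH can lower it and imitate export limitation. Findings differ among lines, so anyone claiming that mechanism should check sustained flux against measured permeability and intracellular pH.

You, however, only need to know how much lactate is in each bottle. Both effects may occur in your cultures, but whatever they contribute is already included in the concentration that you measure, and filtering removes the cells that could change it.

Go ahead as written. Subtract each batch's measured concentration from 25 mM and add the difference, allowing for the volume of stock.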